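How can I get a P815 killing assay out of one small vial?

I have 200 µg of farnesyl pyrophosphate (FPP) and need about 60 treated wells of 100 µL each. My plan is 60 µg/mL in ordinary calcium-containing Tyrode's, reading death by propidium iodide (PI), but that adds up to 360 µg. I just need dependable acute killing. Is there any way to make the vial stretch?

Best answer: Try plain saline and supply calcium last. P815 cells respond from around 10 µg/mL that way, whereas Tyrode's can take several times more. The saving might come from saline sensitising the cells or from less precipitation, and the delay itself isn't a proven improvement.

After two calcium-free PBS washes, put 100,000 cells in each well in 80 µL calcium-free saline with PI. Hold KCl to 0–5 mM, as high potassium delays or blocks killing. Add 20 µL FPP in saline for a final series of 0, 6, 9, 12, 18, 30 and 60 µg/mL. Ten minutes on, add CaCl₂ to 2 mM, which is essential for death. Watch fluorescence for about an hour and check for precipitate.

Run each reagent alone as controls, plus wells protected by 20–30 minutes of preincubation with 100 µM triphenylphosphine oxide.

A duplicate series costs 27 µg before controls, and 60 wells at 18 µg/mL would cost 108 µg. Run the pilot, then use the lowest dose that kills dependably.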